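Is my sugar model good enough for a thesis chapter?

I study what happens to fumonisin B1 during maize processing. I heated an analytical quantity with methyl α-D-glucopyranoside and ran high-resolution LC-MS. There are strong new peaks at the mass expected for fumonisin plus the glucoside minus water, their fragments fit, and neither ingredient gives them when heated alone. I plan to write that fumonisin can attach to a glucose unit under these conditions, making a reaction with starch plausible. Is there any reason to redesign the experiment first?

No, your design supports that statement. There is a known difficulty with this model, but it concerns citrinin. Heating with methyl glucoside can remove citrinin while yielding next to no identifiable conjugates, so a negative result says little about starch. People working on that compound should heat it with real starch, digest with α-amylase, and search for products missing both water and CO₂, including m/z 369.154 and its glucose homologues.

Your analyte is fumonisin B1, and your model has produced clear peaks at the predicted mass. The citrinin failure should not be generalized to other mycotoxins, for which this surrogate has been useful. You have no unexplained negative result, and no reason to subtract CO₂ from a formula that already fits.

Go ahead with the chapter. Give the mass errors, retention times and fragment assignments, and show both single-ingredient controls beside the reaction mixture. Leave the attachment position open unless you have structural evidence such as NMR. Keep the word "plausible" as well, since a model reaction does not establish how much binding occurs in processed maize.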